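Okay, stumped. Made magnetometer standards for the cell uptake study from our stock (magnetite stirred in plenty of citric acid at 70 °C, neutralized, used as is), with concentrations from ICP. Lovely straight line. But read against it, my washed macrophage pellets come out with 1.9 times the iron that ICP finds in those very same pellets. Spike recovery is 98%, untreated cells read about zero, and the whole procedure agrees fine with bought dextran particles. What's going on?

Your stock probably contains nonmagnetic iron. Hot citric acid etches magnetite, leaving iron citrate and ultrasmall fragments that remain after neutralizing. ICP counts them, but the magnetometer barely sees them. Washed cells retain mainly intact particles, so they give more signal per µg iron than your standards. About 47% nonmagnetic iron would explain 1.9, with a perfectly straight line.

1. Spin some stock through a 10 kDa filter and run ICP on the filtrate. Expect nearly half the stock's concentration, or less if fragments are retained.
2. If it's iron-rich, dialyze the stock against 1 mM sodium citrate at pH 7, repeat ICP and remake the standards. Dose with cleaned stock too, since your particle doses were overstated.
3. If it isn't, or a mismatch remains, check frozen stock for a positive high-field slope after subtracting water and holder. That suggests fragments, so clean up on a magnetic column.
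4. Otherwise, try standards set in agarose, since immobilization in cells can alter low-field or AC readings.

Your pellet ICP values still stand as total iron.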